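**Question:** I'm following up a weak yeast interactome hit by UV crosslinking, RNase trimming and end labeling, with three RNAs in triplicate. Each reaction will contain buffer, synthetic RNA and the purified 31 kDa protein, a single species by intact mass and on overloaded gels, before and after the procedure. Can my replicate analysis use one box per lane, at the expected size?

**Best answer:** A fixed box makes every positive meet one description, which loses real cases if some are atypical. Water laboratories miss certain Legionella isolates that way, because for unknown reasons they fail both standard identity tests.

In a pulldown from cells, the equivalent would be a rare form of your protein that carries the RNA, runs elsewhere and gets dismissed as a contaminant. But that requires a mixture of forms, and your material starts and finishes as one species.

So use the single box, wide enough for the slight shift from trimmed RNA. Subtract background, divide by the protein in that band, and compare the three RNAs across your replicates.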